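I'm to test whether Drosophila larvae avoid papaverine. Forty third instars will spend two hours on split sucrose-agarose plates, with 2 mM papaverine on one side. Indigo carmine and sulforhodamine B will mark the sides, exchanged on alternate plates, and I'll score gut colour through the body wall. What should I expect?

My marker will sit in the very substance I'm testing. If a treatment weakens its own readout, the loss passes for biology. In glucose-starved yeast, a green reporter dims while a red one holds, probably through acid quenching, and the ratio mimics altered gene expression.

My vulnerable colour is blue. In adult fly assays, papaverine makes indigo carmine less visible over time, for unknown reasons. I suspect larvae eating blue papaverine food will look empty, and mixed feeders red, giving too much avoidance and too little feeding.

I'll compare both dyes with and without papaverine, fresh and after storage plus two hours, and inspect larvae fed each food alone. Meanwhile, I'll drop the swap: sulforhodamine B goes with papaverine and indigo carmine with plain sucrose, with separate sucrose-only plates to measure dye preference.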